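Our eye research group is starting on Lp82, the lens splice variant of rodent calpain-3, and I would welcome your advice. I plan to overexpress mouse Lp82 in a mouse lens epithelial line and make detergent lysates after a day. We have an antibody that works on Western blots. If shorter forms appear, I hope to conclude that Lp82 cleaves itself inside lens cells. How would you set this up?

Build the experiment around an inactive copy of Lp82. Another calpain-3 variant, hMp84, gives much the same fragments in melanoma cells with or without a working active site. That does not settle what Lp82 does in lens cells, so treat the origin of your shorter forms as open.

1. Replace the catalytic cysteine with serine in your Lp82 plasmid, locating the residue in that isoform's own numbering, and verify it by sequencing. This abolishes activity while leaving cleavage sites available to other enzymes. A mutant of the muscle isoform would not be a matched control.

2. Transfect empty vector, wild type and mutant into your lens line in parallel, using equal amounts of DNA.

3. At 24 hours, collect the attached cells and any floating cells separately, and keep both. Active hMp84 makes melanoma cells detach, and if Lp82 does likewise, pouring off the medium would discard affected cells.

4. Because you want to know about cleavage inside cells, divide each sample before lysis. Put half in your detergent buffer and half directly in hot SDS buffer. Cutting could occur during non-denaturing extraction.

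5. Blot the samples together, check loading, and compare the full-length bands before looking at the fragments. Use the empty-vector lanes to recognise bands the cells already contain.

6. Set aside fragments that vanish with hot SDS as extraction artifacts. Among those remaining, any that also appear with the mutant do not require the construct's own active site. Any confined to the wild type depend on its activity, either directly or through downstream effects such as cell death.

For your figure, show wild type and mutant side by side. Exclude their shared bands from the self-cleavage claim, and describe as dependent on Lp82 activity only those that survive hot SDS lysis and are absent from the mutant.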